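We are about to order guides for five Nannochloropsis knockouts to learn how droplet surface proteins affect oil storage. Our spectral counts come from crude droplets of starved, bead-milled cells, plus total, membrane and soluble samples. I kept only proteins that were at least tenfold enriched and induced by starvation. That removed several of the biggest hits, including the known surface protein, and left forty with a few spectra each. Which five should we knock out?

These counts arise from sampling mixtures, and milling may spread coat proteins into controls while debris dilutes the droplets. A true surface protein can therefore be unenriched in a usable preparation, and your filter may have removed your best targets.

Return to all reproducible hits. Rank them by count divided by length, normalized to each sample's summed quotients and averaged. Take the leading plausible proteins, including unenriched ones, regardless of induction or predicted anchors. Set no threshold from the marker. Because this ranking is lightly tested, confirm droplet localization before choosing five knockouts.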